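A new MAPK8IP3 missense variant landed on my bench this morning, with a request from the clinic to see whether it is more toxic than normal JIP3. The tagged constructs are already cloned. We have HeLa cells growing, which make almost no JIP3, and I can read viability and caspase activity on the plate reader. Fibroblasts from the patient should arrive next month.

Above all, I must compare the constructs both with and without JIP4 knockdown. HeLa cells have plenty of this paralog, and on top of it even normal JIP3 can trigger apoptosis. A straight comparison could therefore hide the whole difference I am looking for.

I'll begin by blotting for JIP4 in our stock, and later in the fibroblasts. The layout will be empty vector, wild type and variant under both control and JIP4 siRNA, making six conditions.

On day one, I'll seed at about 70% confluence. On day two, I'll give 7.5 nM siRNA using RNAiMAX. Plasmid goes in 24 hours later, at 1 µg/mL with Lipofectamine 2000, and stays overnight before a 24-hour recovery. Those doses may need tuning, because the depleted vector cells will lack both proteins and have to remain healthy.

At harvest I'll take both readouts and blot sister wells for JIP4 loss and equal JIP3 levels. Every reading gets divided by the vector reading for its own siRNA. With independent repeats, I can test the construct-by-siRNA interaction to see whether knockdown changes the variant's distance from wild type. A second siRNA will check specificity.

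If wild type falls to baseline and the variant stays toxic, I'll report support for a toxic gain of function, as a dead protein ought to behave like vector. If both still kill, I'll recheck depletion and titrate expression. A tie under control siRNA won't justify calling the variant benign.

The basis for this approach is thin, and my variant may behave differently. Excess combined activity is only a plausible explanation, and altered JIP4 binding could contribute. I also don't know whether less plasmid would work as well. For confirmation, I'll compare the fibroblasts with corrected controls and test whether reducing the variant rescues them.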